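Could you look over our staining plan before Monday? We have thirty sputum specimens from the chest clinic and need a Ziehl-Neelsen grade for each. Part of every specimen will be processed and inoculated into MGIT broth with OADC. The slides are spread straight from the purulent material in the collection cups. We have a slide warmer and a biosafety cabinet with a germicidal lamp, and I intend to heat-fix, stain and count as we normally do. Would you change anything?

Ordinary heat fixation is the standard choice, and its weakness appears with smears made from liquid culture, which readily wash off. Those benefit from UV-C after heating, which makes the broth's albumin adhesive. Your slides, however, come straight from the cups. They contain no broth, and sputum's own mucus and protein help it adhere, so go ahead with your plan.

1. Spread each specimen evenly over about 1 by 2 cm inside the cabinet, and let it air-dry fully.
2. Heat-fix according to your established procedure, and continue to handle the slides as infectious.
3. Stain with your usual positive and negative controls.
4. Read at 1,000× and grade on your standard scale, examining at least 100 fields, or more if your procedure requires, before reporting a negative.

Keep the slides out from under the germicidal lamp. UV can weaken acid-fast staining, which matters most in scanty specimens, and its use on direct smears would need its own validation.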